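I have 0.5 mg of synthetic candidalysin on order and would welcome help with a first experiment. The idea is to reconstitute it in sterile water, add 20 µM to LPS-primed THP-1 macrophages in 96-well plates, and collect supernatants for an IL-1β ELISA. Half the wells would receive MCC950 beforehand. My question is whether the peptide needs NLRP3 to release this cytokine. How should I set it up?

Change the solvent first, by adding 151 µL of neat DMSO straight to the powder for a 1 mM stock. Water leaves microparticles and gives about a tenth of the cytotoxicity. It also changes your answer: in primed THP-1 cells, NLRP3 blockade reduces IL-1β release by 10 µM water-prepared peptide, but not by a similarly cytotoxic 1 µM from DMSO. Whether the particle-associated response is an artefact remains unsettled.

Treat for three hours in serum-free medium, with 1% DMSO in every well, including vehicle. Pilot 0.1, 1 and 10 µM, reading both LDH and IL-1β. Expect to work around 1 µM or below, since the top dose yields less cytokine.

Results vary among laboratories, so set aside a little dry powder for a water stock, adjusting the DMSO volume accordingly. View both preparations at 10 µM under 200× magnification beside vehicle. Run both dose series with and without one hour of 2 µM MCC950 pretreatment, using nigericin to verify the inhibitor. Credit dissolved candidalysin with activating NLRP3 only if MCC950 reduces the response to a particle-free preparation.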